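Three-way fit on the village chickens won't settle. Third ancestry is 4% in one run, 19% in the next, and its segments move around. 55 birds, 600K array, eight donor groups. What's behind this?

My best bet is that the data support only two distinguishable ancestries, and the third is soaking up leftover variation. When two fitted sources are very similar, many ways of dividing the genome fit about equally well, so both the proportion and the segments wander.

To check, run two-way and three-way fits from about ten seeds each on identical input, with at least double the iterations. Match ancestries between runs by their donor profiles, since the labels are arbitrary and the "third" may simply be a different one each time. Then see where the unstable segments go. If they trade with just one other ancestry, the sum of those two stays steady, and the likelihoods are similar, merge them and use the two-way fit. Very low Fst between the pair supports that.

Next likeliest is a real third source that none of your eight donors represents well. Its segments would recur in a core set of places while copying from a scatter of panels. A copying model separates sources through their donors, so even a pair with high Fst can blur if each panel is about equally related to both. MOSAIC's Rst measures that donor contrast. It is only a rough guide with no established cutoff, so compare your three pairs: low Rst despite substantial Fst points towards the donors. Add whatever is missing among commercial broilers, layers, red junglefowl and neighbouring indigenous birds. Admixed or overlapping donors cause similar trouble, so check them with PCA and ADMIXTURE, pool near-identical groups, and drop each in turn.

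The third possibility is that runs are getting stuck at different optima. Here the likelihoods differ clearly and the best runs agree with each other. Keep that solution, provided several seeds reach it.

Finally, with 55 birds, one family or inbred flock can masquerade as an ancestry. If the third component concentrates in related birds, keep one from each pair with kinship above about 0.09 and refit. While you're there, make sure you are using a chicken genetic map, because a flat rate badly understates recombination on the microchromosomes.

If it still won't settle, report the two-way tracts and test for the extra source with f4 statistics or qpAdm. Don't date the third component or interpret its segments until they replicate.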